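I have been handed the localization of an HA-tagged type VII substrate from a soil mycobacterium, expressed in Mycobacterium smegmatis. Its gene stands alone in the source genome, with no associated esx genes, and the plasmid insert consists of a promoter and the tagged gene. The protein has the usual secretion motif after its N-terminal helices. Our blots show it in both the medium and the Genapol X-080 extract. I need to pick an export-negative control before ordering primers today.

A motif mutant can disappear from the medium while remaining extractable, which is why I would first delete the upstream esx pair if this substrate came with one. It has no such pair, so the ordinary motif mutation is the reasonable choice. I will change the conserved tyrosine to alanine and blot cells, medium, extract and extracted pellet beside the parent, with lysis and surface markers. As with any control, I will accept it once I see that the protein is still made and is missing from both medium and extract.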